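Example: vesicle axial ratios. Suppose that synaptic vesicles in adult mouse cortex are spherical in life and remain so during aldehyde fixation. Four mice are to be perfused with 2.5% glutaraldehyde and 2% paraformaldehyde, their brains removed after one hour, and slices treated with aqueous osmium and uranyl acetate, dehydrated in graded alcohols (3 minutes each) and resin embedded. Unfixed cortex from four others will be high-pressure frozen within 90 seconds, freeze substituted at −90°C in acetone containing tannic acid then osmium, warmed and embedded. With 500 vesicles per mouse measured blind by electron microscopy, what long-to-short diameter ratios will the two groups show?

We start with spheres in both groups, so any real elongation must arise after aldehyde fixation or freezing. Could conventional processing supply it? Alcohol dehydration shrinks tissue, but osmium has already stabilized the membranes, and uniform shrinkage leaves a ratio unchanged. Vesicles fixed directly in osmium also generally look round after dehydration and embedding, so those steps are unlikely to flatten them substantially.

We have a more plausible opening before osmium, when aldehyde-fixed vesicles remain osmotically responsive. A hypertonic wash can flatten them, mainly in inhibitory terminals, although none is specified here. Even if roughly 15% of vesicles went from 1.1 to 1.4, our overall mean would rise by only about 0.05.

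We should also allow for measurement. Outline noise and section compression push long-to-short ratios above one even for spheres, but they affect both groups.

So, under the stated assumption, we expect predominantly round vesicles in both groups, with mean ratios of roughly 1.05 to 1.15 and little difference between them. If a flattened subset appeared in the perfused mice, we would check wash osmolarity first and attribute it to the preparation as a whole.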